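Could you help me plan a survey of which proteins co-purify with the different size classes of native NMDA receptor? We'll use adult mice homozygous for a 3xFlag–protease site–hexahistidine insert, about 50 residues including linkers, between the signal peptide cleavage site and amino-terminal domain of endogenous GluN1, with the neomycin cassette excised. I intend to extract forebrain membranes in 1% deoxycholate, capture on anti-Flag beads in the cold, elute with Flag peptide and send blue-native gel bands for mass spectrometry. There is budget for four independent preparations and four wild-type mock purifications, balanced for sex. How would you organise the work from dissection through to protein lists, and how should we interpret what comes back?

If these lists misled despite clean mocks, the likeliest cause would be selective receptor loss, which wild-type tissue cannot reveal. Deoxycholate extracts NMDA receptors well, so losing a major class is unlikely, although weak partners may dissociate. The tag could also disturb assembly, but it is extracellular, far from the scaffold-binding tails, and expressed from the endogenous locus without the cassette. Homozygosity makes every receptor available for capture, so I would go ahead.

Process four sex-matched tagged and wild-type pairs, two per sex. Dissect quickly, prepare membranes with protease inhibitors, and extract at pH 8–9 in low salt without divalent cations to keep cold deoxycholate from gelling. Ultracentrifuge, capture, elute and run promptly. Blot GluN1 in pellet, input, flow-through and eluate, and compare input and eluate size patterns. Cut identical gel positions from both genotypes, digest, and randomise injections with blanks between them.

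Identify proteins at 1% false discovery rate, retaining those enriched over the matching mock slice and seen in at least three preparations. Compare size classes after normalising to GluN1. Expect mainly receptor subunits in the smaller class, with scaffolds such as PSD-95 and PSD-93 in the larger. Each list describes a mixture of complexes, so it does not establish direct binding or that all partners share one particle.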